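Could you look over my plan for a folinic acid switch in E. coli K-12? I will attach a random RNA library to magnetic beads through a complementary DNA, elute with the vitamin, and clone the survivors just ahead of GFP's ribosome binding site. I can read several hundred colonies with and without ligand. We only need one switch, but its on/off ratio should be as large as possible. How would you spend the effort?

A capture selection enriches only those RNAs that first stick to the bead-bound DNA, something your switch never has to do in a cell. For one doxycycline library tested in yeast, Capture-SELEX produces many more switches than column SELEX, but a rare, powerful regulator emerges from a late column pool instead. It hybridises poorly, which probably explains its scarcity under capture. For your vitamin and host, that is grounds for a control.

Take a known aptamer that holds your docking sequence paired within its fold, plus an RNA you know loads well. Label both, add equal amounts to separate bead aliquots, wash, and measure what remains.

If they load similarly, put your spare RNA and plates into capture. If the folded one fares much worse, keep capture going and try about ten rounds on immobilised folinic acid too, accepting that it may not repay the effort. Presort for fluorescence without ligand. Then test about 100 separate colonies each from column rounds 6, 8 and 10, even if the bulk cultures barely respond, and take forward the best clone from either route.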